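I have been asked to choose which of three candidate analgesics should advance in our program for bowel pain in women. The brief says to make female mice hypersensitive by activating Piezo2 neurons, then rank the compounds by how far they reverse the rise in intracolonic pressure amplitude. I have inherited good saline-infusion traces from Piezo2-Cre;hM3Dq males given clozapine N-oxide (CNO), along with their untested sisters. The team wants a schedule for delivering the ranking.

A ranking requires females that breathe normally and have hypersensitivity to reverse. The male traces guarantee neither.

The sisters are out. With hM3Dq across the whole Piezo2 lineage, an ordinary male dose kills females. My first thought would be to titrate down, but respiratory distress persists at doses tens of times lower. Spinal delivery fails too, since an intrathecal dose that sensitizes males leaves females dyspneic. I have to limit where the receptor is made.

First, I will order Piezo2-Cre animals of both sexes that carry no hM3Dq allele. Second, I will mix about 5 µL of retrograde hSyn-DIO-hM3Dq-mCherry AAV with 20 µL of saline, letting pilot labeling guide the final amount. It goes into four spots in the colonic muscle, spread over 1 cm about 3 cm from the anus, clear of the lumen and blood vessels. Third, I will budget two months for expression.

Fourth comes a validation round without analgesics: baseline, 2 mg/kg intraperitoneal CNO with close observation of breathing, and a repeat recording within one to two hours. That interval derives from transgenic males, so I will sample several times initially. Fifth, I will check that mCherry marks T13–L2 and L6 ganglia but not L4, and examine vagal and upper thoracic ganglia. Sixth, I will estimate the effect in each sex and test the sex-by-treatment interaction, with males serving as the positive control.

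That round decides whether the screen can proceed. Females may well stay unchanged while males sensitize. The evidence is too sparse to exclude a modest female effect, so I need my own estimate. If well-labeled females show no increase, I will not simply push CNO higher. I will report that this model cannot rank reversal in females and propose another, since otherwise we could discard three useful compounds for failing to reverse something that was never there.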